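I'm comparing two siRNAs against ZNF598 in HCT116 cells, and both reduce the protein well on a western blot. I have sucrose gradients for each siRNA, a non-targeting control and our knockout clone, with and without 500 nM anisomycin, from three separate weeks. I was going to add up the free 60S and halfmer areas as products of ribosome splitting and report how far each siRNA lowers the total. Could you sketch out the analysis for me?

Change the regions before you calculate anything. Halfmers still appear when ZNF598-knockout cells receive anisomycin, so your sum would make even an excellent knockdown look incomplete. It also omits two useful signals. Compared with stressed controls, cells without ZNF598 retain more polysomes and accumulate less 80S as well as less 60S.

Measure those three regions as shares of total ribosomal absorbance. Trim off the halfmer shoulders in the same way on every trace, and list them separately. Within each week, subtract the unstressed share from the anisomycin share to obtain Δ. Percentage inhibition for each region is then 100 × (Δnon-targeting − ΔsiRNA)/(Δnon-targeting − Δknockout). Use the knockout's actual Δ, which need not be zero.

Average the regions where the two controls differ by clearly more than noise, and take your uncertainty from the three weeks. Check that neither siRNA alters the unstressed profile, since lower ribosome loading could resemble inhibition. The composite has not been validated in your cells, so confirm that the regions agree and that the siRNAs leave knockout profiles unchanged.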